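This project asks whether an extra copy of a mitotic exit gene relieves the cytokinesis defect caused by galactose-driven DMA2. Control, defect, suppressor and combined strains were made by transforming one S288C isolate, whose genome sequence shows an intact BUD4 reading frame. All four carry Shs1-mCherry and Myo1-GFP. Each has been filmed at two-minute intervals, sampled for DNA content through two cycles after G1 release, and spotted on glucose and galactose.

**Design.** BUD4 needs to be varied when W303's truncated allele is repaired for imaging, since that repair can alter suppression. In that background, hyperactive Tem1 restores clearance and growth under excess Dma2 with either allele, but division by cytometry only with the truncation. Here the gene is naturally intact, and the same strains supplied every assay. We will use the standard four-strain comparison.

**Baseline.** We will confirm that induced DMA2 impairs division relative to the control, and check whether the extra gene copy has any effect alone.

**Movies.** Collars will be classed as split, cleared or persistent, with constriction recorded independently. Rebudding will distinguish cytokinesis failure from mitotic arrest.

**DNA and growth.** We will compare 1C reappearance, 4C accumulation and spot growth between the defect and combined strains.

**Interpretation.** The readouts will be combined directly. Recovery of all of them to control levels will count as complete suppression in this isolate. Constriction without 1C recovery will point to a remaining septation or separation defect, and colonies alone will indicate only proliferation.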